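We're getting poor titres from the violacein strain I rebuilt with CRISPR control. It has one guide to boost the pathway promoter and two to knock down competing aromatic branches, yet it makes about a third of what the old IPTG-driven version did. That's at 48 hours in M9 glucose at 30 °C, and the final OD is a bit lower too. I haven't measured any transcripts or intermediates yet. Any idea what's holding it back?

My best bet is that CRISPR activation is driving the pathway less strongly than your IPTG promoter did, with the knockdowns perhaps explaining the lower OD. Compare titre per OD first, though a slightly lower density won't account for a threefold loss.

1. Activation is too weak. It depends sharply on guide position. With a SoxS activator, try sites about 60 to 100 bases upstream of the transcription start, as a shift of a few bases matters. More activating guide or a slightly stronger basal promoter can also help.
2. Your three guides are competing for one dCas9 pool. If you activate with an MS2 scaffold guide and MCP-SoxS but repress with plain sgRNAs, the plain guides may take most of the dCas9. This doesn't happen in every setup, so check as below. The fix is to give all three the same MS2 scaffold, which still represses downstream of a promoter, then confirm both knockdowns.
3. The knockdowns are starving the cells. If they hit pheA and tyrA, you have made a partial auxotroph in M9, which limits enzyme synthesis as well as growth. Weaken the guides with mismatches, or induce them after the culture reaches an OD of about 0.5.
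4. The CRISPR machinery is a burden. Lower dCas9 expression if even nontargeting guides slow growth, and sequence the plasmids if colonies vary in colour.
5. Tryptophan is limiting. Blocking competing branches doesn't relieve its feedback control, so you may need feedback-resistant TrpE and AroG or a trpR deletion. This is more likely a ceiling on both strains than the cause of the drop.

To separate these, run the old strain, the new one, an activation-only version and a nontargeting control in triplicate. Give each plain M9, phenylalanine plus tyrosine at about 50 mg/L each, or tryptophan at 0.5 g/L. Measure OD and titre at 24 and 48 hours, and vioA and vioE transcripts in late exponential phase.

Low transcripts in the activation-only strain point to weak activation. Recovery on removing the knockdown guides suggests starvation if phenylalanine and tyrosine also rescue, and guide competition if they don't. To confirm competition, check whether activation still drops with nontargeting spacers in both knockdown guides. Rescue by tryptophan indicates supply.

Read density at 700 nm or above, since violacein inflates OD600. If activation can't match the old promoter, restore IPTG control and keep CRISPR for the knockdowns.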